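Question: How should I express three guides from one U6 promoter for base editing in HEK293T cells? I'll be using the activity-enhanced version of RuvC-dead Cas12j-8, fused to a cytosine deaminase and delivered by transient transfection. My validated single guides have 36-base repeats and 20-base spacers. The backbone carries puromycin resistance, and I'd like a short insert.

Best answer: People often worry that Cas12j-8 editors are weak, but that concerns the wild-type protein, and you have the enhanced one.

The harder choice is how far to let an enzyme's behaviour in isolation dictate a design for living cells. An activity can be indispensable in a defined reaction while the outcome you care about still occurs in cells without it.

Cas12j cuts DNA and processes arrays with the same RuvC site in vitro. Following that lead, you would add two tRNAs and lengthen your insert by about 80%. However, this dead editor edits three sites in HEK293T cells about equally well from plain arrays and single guides. Even a 3′ HDV ribozyme is reportedly dispensable. That is an unexplained observation from few spacer sets, so verify it with yours.

After U6, put repeat, spacer 1, repeat, spacer 2, repeat, spacer 3 and the terminator. Allowing seven bases for initiation and termination gives 3 × 56 + 7 = 175 bases before cloning ends.

Run it beside each single-guide plasmid and a mixture of the three, using the same editor and total guide DNA throughout. Keep it if it matches the mixture within replicate variation. If only the array is low, the unproven options are reordering spacers or adding a terminal repeat or 3′ ribozyme, followed by internal processing elements.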